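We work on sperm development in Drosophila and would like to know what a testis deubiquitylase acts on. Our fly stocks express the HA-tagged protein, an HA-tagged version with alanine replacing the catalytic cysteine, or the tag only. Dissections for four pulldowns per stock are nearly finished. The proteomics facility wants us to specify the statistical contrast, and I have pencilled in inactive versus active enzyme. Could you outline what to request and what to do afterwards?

Ask for two contrasts, active enzyme versus tag and inactive enzyme versus tag. Have the facility return every protein that passes either, initially at twofold enrichment with a 5% false discovery rate. Tell them explicitly to retain proteins seen throughout the active samples but undetected in the inactive ones, since a missing-value filter could delete them.

Those proteins may be substrates. Swapping the cysteine for alanine can leave a deubiquitylase gripping free ubiquitin, which probably shuts out proteins that the normal enzyme binds. Selecting for enrichment with the inactive bait would then reject the targets you dissected all those testes to find.

Support for this comes from blots of a single enzyme, and your fly mutant may trap perfectly well. To find out, reserve some eluate for a ubiquitin blot. A high-molecular-weight smear is encouraging, but intense mutant-specific bands around 8 and 17 kDa mean you should begin with the active-only binders.

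Afterwards, confirm your favourites by reciprocal immunoprecipitation, and test whether recombinant enzyme removes ubiquitin from each purified candidate.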